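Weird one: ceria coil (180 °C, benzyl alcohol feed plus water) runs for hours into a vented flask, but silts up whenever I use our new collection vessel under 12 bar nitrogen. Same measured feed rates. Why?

My best bet is that you've stopped the water boiling, and the boiling was keeping the coil clear. Water's vapour pressure at 180 °C is about 10 bar, so unless you already had a back-pressure regulator, the vented coil makes steam. That probably drives the benzyl alcohol droplets and their solids along while the ceria forms inside them. At 12 bar the steam disappears, leaving slower flow, longer heating and more liquid water for hydrolysis, despite identical feed rates.

1. Test this by running the new vessel vented, then raising the pressure in steps, starting with a clean coil. If silting begins as the bubbles dwindle, you have your answer. Watch the heater exit through a shield, since steam condenses quickly. Run well below that pressure, or meter nitrogen in upstream through a check valve, starting near one volume of gas per volume of liquid at coil conditions.
2. If it silts even when vented, suspect the new plumbing. A narrow fitting, dip tube or uphill section would collect solids at the outlet first. Make that line short, full-bore and downhill, ending above the liquid.
3. If trouble follows pressurising or draining, suspect brief backflow. Pressurise on clean solvent before introducing precursor, and fit check valves on the feeds.

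If you don't need the pressure, go back to venting in the fume hood, keep the water feed as it was and let it boil. This chemistry can give uniform crystals without back pressure. If you do need it, try the nitrogen or faster feeds. Cutting the water is unlikely to cure it, since the organic feed can clog on its own. Recheck particle size too, because your old residence time was probably much shorter than calculated.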